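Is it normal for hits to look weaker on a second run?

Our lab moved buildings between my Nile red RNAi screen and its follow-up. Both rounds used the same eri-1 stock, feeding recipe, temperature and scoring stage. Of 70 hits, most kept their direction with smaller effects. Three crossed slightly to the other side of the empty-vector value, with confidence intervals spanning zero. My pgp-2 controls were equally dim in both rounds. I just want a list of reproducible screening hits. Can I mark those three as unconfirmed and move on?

The direction of an RNAi effect can depend on the RNAi sensitivity of the strain in which it is measured. When hits pass from an enhanced strain into wild type, many weaken, but a few can reverse substantially, perhaps because silencing is shallower or reaches fewer tissues. In that setting, opposite results deserve their own category and follow-up.

You used the same eri-1 stock under the same conditions both times, so there was no such change in sensitivity. Yes, mark the three as unconfirmed. Your pattern is what regression to the mean produces. Clones selected for extreme values owed part of their score to chance, and those with little real effect scatter on either side of zero when measured again. An interval that spans zero does not establish an opposite effect.

Finish the list in the standard way.

1. Express every measurement as log2(knockdown signal / empty-vector signal from the same run). This removes overall brightness differences between sessions.
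2. Check the controls plate by plate, and apply the same image quality rules to all clones. Your steady pgp-2 result already suggests that feeding and staining survived the move.
3. Estimate each effect and its interval from the independent follow-up replicates alone. Pooling in the original screen would bring the selection bias back.
4. Use your planned significance threshold, corrected for 70 tests, and accept clones that pass in their original direction.
5. Keep the remainder, including those three, in the results table as unconfirmed, with their intervals. That lets readers distinguish a small effect from an imprecise measurement.

Nothing here calls for titrating the bacteria or comparing gut with neuronal knockdown. State that the confirmed effects were measured in eri-1, and carry on with the clones that held up.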